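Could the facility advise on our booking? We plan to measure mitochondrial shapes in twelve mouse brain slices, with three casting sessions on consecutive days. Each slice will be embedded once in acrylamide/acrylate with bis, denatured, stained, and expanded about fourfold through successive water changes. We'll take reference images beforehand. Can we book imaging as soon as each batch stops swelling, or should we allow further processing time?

Repeated casting with bis makes us check whether any polymer will be formed inside an older one. When that happens, unreacted groups on the old network can tie it to the new. In iterative expansion, leftover vinyl groups do this and probably compromise swelling, so the schedule needs room to deal with them.

Your three sessions involve different slices, however, and each slice gets just one gel. Its leftover groups never meet a second polymerization, and changing the water doesn't start one. You can book as proposed. Allow your usual time for denaturation and staining, change the water until the gel size is steady, and bring the reference images so that we can calculate each slice's expansion factor.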